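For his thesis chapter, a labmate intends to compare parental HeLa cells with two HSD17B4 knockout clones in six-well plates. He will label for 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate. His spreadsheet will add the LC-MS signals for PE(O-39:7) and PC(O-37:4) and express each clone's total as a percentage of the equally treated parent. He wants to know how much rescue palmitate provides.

Split that total into a phosphatidylethanolamine (PE) column and a phosphatidylcholine (PC) column before calculating anything. Palmitate gives HSD17B4 knockout HeLa cells back almost all their ether PE labeling but adds nothing to their ether PC labeling. His sum would turn these into a partial recovery that describes neither class.

The denominator needs attention too. In the parent, palmitate reduces labeled ether PC markedly, though PE only a little. A clone's PC percentage would therefore improve with no increase in its PC. He should compare each supplemented clone with the same clone unsupplemented, and then with the parent both with and without palmitate.

His labeling conditions can stay. He should add vehicle wells without heptadecanol, scale each marker to an internal standard of its class and to protein, and deduct those wells' values.

Flat PC in the clones would not justify "rescue failed," nor would lower parental PC justify "synthesis was inhibited." I would approve the plan with two panels, headed "Palmitate rescues ether PE" if that is the only class to recover.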